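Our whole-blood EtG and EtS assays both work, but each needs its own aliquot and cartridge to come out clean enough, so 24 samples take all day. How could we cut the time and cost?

I'd try one aliquot on one weak anion-exchange cartridge, eluted in two fractions. Acid releases EtG while the more strongly acidic EtS stays bound, so you halve the cartridges and still get separate clean-ups.

As a starting point for a 200 mg aminopropyl cartridge:

- Add both labelled standards to 100 µL of blood, precipitate with 1 mL of cold acetonitrile and centrifuge.
- Load onto the conditioned cartridge and wash with 1 mL each of acetonitrile and methanol.
- Collect EtG with 2 mL of 2% formic acid in 90% methanol.
- Rinse with methanol, then collect EtS with 2 mL of 2% ammonia in methanol.
- Dry both sets together and run your existing LC methods, keeping the fractions separate.

Keep the load and washes on the first attempt to locate any losses. Then compare recovery, suppression and low QC precision with your current assays in six blood sources before revalidating.

If either fraction is dirty, try eluting EtS first with 5:95 ammonium hydroxide/acetonitrile, which leaves EtG bound. Then wash with 1% formic acid in methanol, rinse with methanol and elute EtG with 3% acid. This sequence suits meconium and may need adjusting for blood, so assay every fraction.

If you have sensitivity to spare, precipitation followed by a phospholipid-removal plate is quicker and allows one injection for both, although it leaves salts that can suppress these early peaks. If both existing sorbents prove essential, split a single supernatant between them in 96-well format, which saves handling and drying time more than money.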